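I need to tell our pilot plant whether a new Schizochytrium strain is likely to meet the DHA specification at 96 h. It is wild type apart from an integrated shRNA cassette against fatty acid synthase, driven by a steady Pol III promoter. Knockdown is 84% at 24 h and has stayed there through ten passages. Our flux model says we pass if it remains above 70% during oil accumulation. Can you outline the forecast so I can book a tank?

Hold the booking, because knockdown may well be below 70% by harvest. Silencing in Schizochytrium weakens within a run despite a steady promoter, perhaps because the host has no RNA-dependent RNA polymerase (RdRP) to amplify it. Your passage checks only compared young cultures.

1. Replace the constant 84%. Supplying an RdRP wins back around 20% at 96 h, which offers a rough, indirect guide to the loss. That puts you at 0.84 − 0.20 = 0.64, or 0.84/1.2 = 0.70 if the gain is relative.
2. Recalculate DHA content with synthase capacity rising over time as knockdown falls to those estimates.
3. Repeat for final knockdowns of 49 to 79%, reflecting a subjective loss range of 5 to 35 points. This straddles your threshold, so the present data cannot settle the decision.
4. Measure normalised synthase mRNA in three independent transformants at 24, 60 and 96 h. Calculate 1 − R_shRNA/R_parent against parent cultures of matching age, and book if the updated forecast passes.

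If it fails, compare the cassette with and without an added RdRP over a full run.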